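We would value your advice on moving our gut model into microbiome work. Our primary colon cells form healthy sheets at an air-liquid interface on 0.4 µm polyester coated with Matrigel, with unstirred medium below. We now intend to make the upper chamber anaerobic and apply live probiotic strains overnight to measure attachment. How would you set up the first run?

Begin with fresh cultures on a different membrane. On your present one, removing apical oxygen and adding even harmless bacteria can kill or dislodge most cells. Treat 8 µm polyester with plasma, aminosilane and glutaraldehyde, gel collagen I on it, and dry that to a film roughly 5 µm thick. Rinse, disinfect, add Matrigel, and seed. Without the film, cells will not close over pores that large. This has been tried in few donors, so take old and new supports through your entire exposure and compare how much surface remains covered.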